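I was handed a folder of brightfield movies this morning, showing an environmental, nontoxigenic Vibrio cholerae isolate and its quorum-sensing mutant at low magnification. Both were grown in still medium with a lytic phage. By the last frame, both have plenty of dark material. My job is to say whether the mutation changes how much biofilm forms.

I should calibrate on a matrix-null strain grown with phage, and exclude whatever it forms. My instinct is to protect faint colonies, but overcounting is the bigger danger. Lysis can leave matrix-deficient cells in large clumps that wild type lacks, disguising a defect. I'll cap object area below those clumps and above mature wild-type colonies, use that cap everywhere, and check that separate infected null wells read almost zero. If sizes overlap, I'll label matrix. This behavior isn't widely documented, so the null will tell me whether it occurs here.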